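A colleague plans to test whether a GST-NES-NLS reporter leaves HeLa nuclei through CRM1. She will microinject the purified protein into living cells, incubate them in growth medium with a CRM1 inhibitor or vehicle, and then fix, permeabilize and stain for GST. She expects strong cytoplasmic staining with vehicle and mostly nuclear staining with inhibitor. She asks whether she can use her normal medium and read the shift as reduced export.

Go ahead with the normal medium and the usual interpretation. The reporter is being injected into living cells, which keep their plasma membrane and their cytosol throughout the transport period.

Cytoplasmic GST staining deserves more suspicion when semi-permeabilized HeLa cells are bathed in recombinant cargo. There it can be background, probably from cargo adhering to the remnants of the cytoplasm. Including 0.01% Triton X-100 in the transport mix lowers it while nuclei still exclude antibodies and accumulate cargo, and one then verifies nuclear integrity.

This plan has no such mix and no extracted cytoplasm. A reporter that is exported faster than it is imported belongs in the cytoplasm, so staining there is the expected signal in the vehicle group. Detergent in the medium would only risk harming the cells. The ordinary permeabilization after fixation should stay, because the antibody has to reach nuclear reporter.

Match the injections, incubation times and imaging settings between groups, and read a higher nuclear-to-cytoplasmic ratio with inhibitor as reduced CRM1-dependent export.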